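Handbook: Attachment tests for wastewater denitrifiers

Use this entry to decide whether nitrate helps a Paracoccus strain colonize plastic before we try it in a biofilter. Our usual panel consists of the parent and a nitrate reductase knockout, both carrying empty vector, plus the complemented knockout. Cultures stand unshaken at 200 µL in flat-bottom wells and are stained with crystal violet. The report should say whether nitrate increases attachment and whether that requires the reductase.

Stain accumulates in two places: a ring at the liquid surface and a film on the oxygen-starved floor. Nitrate respiration may build mainly the floor film, while empty vector can enlarge the ring enough to conceal a doubling in a combined reading.

1. Add plasmid-free parent and knockout, testing everything with and without nitrate. This separates the gene's contribution from vector or selection effects, which need checking in each strain.
2. Photograph dried wells sideways and from underneath, and score each region. Solvent destroys this information.
3. If rings are heavy or uneven between strains, cover just the floor with 50 µL of 30% acetic acid. After 15 minutes, lidded and still, transfer everything into 50 µL of solvent. Stillness protects the ring.
4. Recover the ring in 250 µL for 15 minutes and transfer 100 µL, so reading volumes match.
5. Multiply blank-corrected A590 by 100 for floors and 250 for rings to account for dilution and volume. Compare nitrate responses by region.
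6. Pilot this unvalidated extraction. Floors should clear, rings should survive, and fractions should sum to parallel whole-well amounts. Otherwise, quantify floor photographs.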